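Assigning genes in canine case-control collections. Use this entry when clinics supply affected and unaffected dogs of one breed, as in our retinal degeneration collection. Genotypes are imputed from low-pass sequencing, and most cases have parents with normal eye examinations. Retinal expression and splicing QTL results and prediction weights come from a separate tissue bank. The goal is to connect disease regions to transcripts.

1. Fit logistic mixed models with genomic relationships, using 0/1/2, 1/0/0 and 0/0/1 genotype codes. Unaffected parents suggest recessive disease, whose signal additive coding dilutes by assigning carriers intermediate risk.
2. Require minor allele and tested homozygote frequencies above about 0.5%, because scarce homozygotes give unreliable tests.
3. Save the more significant recessive test for every variant. Change the sign for 1/0/0 so that effects describe the alternate allele.
4. Wherever recessive peaks are taller, use the complete recessive statistics in both S-PrediXcan and coloc.abf. This step matters most. The bank's dosage weights need no retraining, because a haplotype that alters transcripts in carriers can cause disease in homozygotes. Retain additive statistics where they fit better.
5. Test splicing alongside expression, with separate Bonferroni thresholds, since total expression can conceal a splice defect.
6. Require PP.H4 above 0.8 and loss of the peak after conditioning on the best colocalized variant, because linkage can implicate bystanders.
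7. Inspect a QQ plot with peaks excluded. Choosing codings inflates significance, and calibration for this design is unknown.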